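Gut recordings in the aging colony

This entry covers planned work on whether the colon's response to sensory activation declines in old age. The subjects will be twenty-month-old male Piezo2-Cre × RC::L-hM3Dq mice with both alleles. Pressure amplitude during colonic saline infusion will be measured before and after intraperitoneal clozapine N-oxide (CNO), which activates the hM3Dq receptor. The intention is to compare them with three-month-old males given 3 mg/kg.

1. Pilot the dose in old males first. In young adults of this cross, 1–3 mg/kg spares males but kills females, which struggle to breathe above about 0.01 mg/kg. Male tolerance isn't established at twenty months, and if old males share that vulnerability, 3 mg/kg would kill them.
2. Obtain approval, with breathing monitoring and humane endpoints, so that distress is caught promptly.
3. Confirm genotypes and include an old Cre-negative male, to reveal effects unrelated to the receptor.
4. Dose one mouse at a time, starting well below 0.01 mg/kg, so that a harmful dose reaches only one animal.
5. Increase stepwise while breathing stays normal. Adopt only a tolerated, effective dose, and match it in the young group for a fair comparison.
6. If breathing becomes labored, stop. Try restricting receptor expression to the colon's nerves, then pilot again.

A trainee asks, "Do we know why the females die?"

Only partly. CNO acting on hM3Dq in the Piezo2 lineage is responsible. Lung sensory neurons and blood pressure sensors are suspects, and the sex difference is unexplained. Since we cannot say what protects young males, run the pilot before dosing old ones routinely.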